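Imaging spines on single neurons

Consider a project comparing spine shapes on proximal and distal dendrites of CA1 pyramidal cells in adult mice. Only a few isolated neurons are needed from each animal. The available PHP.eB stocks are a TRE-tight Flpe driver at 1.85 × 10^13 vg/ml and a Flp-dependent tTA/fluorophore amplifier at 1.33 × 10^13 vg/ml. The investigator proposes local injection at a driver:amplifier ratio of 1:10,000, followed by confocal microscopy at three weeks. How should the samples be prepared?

The usual approach is to dilute the driver heavily, and its weakness is that a dilution suited to one region need not suit another. Purkinje cells, for instance, are sparse at about 1:30, with 30–300 times the driver used in the hippocampus. An investigator entering a new region should therefore compare several driver doses before committing animals.

That weakness does not touch this project. The cells are in CA1, where 1:10,000–1:1,000 labels no more than about a tenth of infected neurons, and the capsid, driver, age and interval all fit. Since a handful of cells will suffice, the dilute end is appropriate. Flpe switches on a small minority, and the amplifier makes those cells bright enough to show spines without immunostaining.

The preparation follows the ordinary routine.

1. Dilute the driver 1:100, then dilute that 1:100 again, mixing thoroughly at each stage.
2. Combine 3 µl of this 10,000-fold dilution with 3 µl of undiluted amplifier. The ratio of original stock volumes is now 1:10,000.
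3. Add 1 µl of twofold-diluted constitutive marker of another colour, and use the same mixture for every animal.
4. Inject a consistent volume, such as 250 nl, directly into CA1. Retro-orbital delivery is no substitute, as it yields almost no labelling with these vectors.
5. Fix and section the brains at three weeks. Use the marker to confirm placement, and record labelled neurons as a share of infected ones.
6. Choose neurons whose dendrites can be followed from the soma without ambiguity. Labelling is denser at the injection centre, so the surrounding tissue often offers cleaner examples.
7. Image proximal and distal segments under consistent settings.

A large majority of unlabelled cells is the intended outcome, since it leaves a dark background around each spine. The investigator should keep 1:10,000 and go straight to the spine comparison.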